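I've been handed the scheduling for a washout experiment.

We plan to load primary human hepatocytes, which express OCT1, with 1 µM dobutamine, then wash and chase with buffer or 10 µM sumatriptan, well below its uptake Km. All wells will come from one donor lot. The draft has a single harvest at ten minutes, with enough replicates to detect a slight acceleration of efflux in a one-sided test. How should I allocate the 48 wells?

Donor variation needn't trouble this comparison, since there is only one lot.

But both drugs use one carrier, and adding a claimant to a fixed supply can shortchange the other. I remember that extra detector antibody can fade a test strip's line, probably by covering sites that the capture antibody needs. Sumatriptan might similarly get inside and deny dobutamine its exit. A one-sided test for acceleration would then report nothing, and one harvest would hide the timing.

In OCT1-overexpressing cells, this dose roughly doubles retention within two minutes. Low outside occupancy is no reassurance, and unaffected uptake wouldn't be either. Hepatocytes have other routes, metabolise drugs and may express less OCT1, so I can only suspect a smaller effect of the same kind. I'll use 40 wells for both arms at zero, 30 seconds, and 2, 5 and 10 minutes, in quadruplicate, and eight to measure intracellular sumatriptan. I'll analyse treated-to-buffer ratios two-sidedly, and size the repeat experiments from those.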